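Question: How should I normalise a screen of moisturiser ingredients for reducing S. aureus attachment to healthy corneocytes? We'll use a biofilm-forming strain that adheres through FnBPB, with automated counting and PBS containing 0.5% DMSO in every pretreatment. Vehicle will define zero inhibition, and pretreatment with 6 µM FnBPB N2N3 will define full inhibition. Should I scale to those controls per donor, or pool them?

Best answer: Solvent effects would be many people's first concern, but your DMSO is matched throughout.

Either calculation relies on a reference inhibitor that is a piece of the bacteria's own cohesive surface protein. Where like binds like, laying down such a piece can create about as many docking sites as it hides.

FnBPB's domain can indeed leave corneocyte adherence near the untreated level and produce clumps, even with no zinc added. The evidence is slim, and bridging to bacterial FnBPB is only the suggested cause. Still, your two reference values could nearly coincide. You would be dividing by noise, so that trivial effects would look enormous or change sign.

Replace that positive control with ClfB N2N3, a different adhesin's domain that also binds loricrin. Apply 6 µM for 40 minutes at room temperature, then wash. Pilot it on at least three donors against vehicle and equimolar FnBPB and nonbinding ClfA domains. Since its inhibition needn't be complete, calculate adherence within each donor as 100 × treated mean / vehicle mean. Have the software report the fraction of bacteria in clumps beside every total.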